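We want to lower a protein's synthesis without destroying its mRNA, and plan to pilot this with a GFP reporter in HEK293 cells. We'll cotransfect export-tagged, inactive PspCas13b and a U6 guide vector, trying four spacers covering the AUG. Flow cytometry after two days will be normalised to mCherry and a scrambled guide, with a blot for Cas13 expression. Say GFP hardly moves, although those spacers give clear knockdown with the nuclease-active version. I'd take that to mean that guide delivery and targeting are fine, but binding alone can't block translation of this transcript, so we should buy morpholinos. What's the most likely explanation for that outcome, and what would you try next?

The active enzyme's knockdown tells me that the spacers pair with their target and that some guide gets loaded. But cleavage needs only a brief encounter, whereas blocking translation needs a complex sitting on most transcripts, in the cytoplasm, most of the time. That control therefore doesn't establish that delivery is adequate for blocking.

Could the protein simply be missing? The blot will settle that. Poor placement seems less likely with four spacers over the AUG, where an obstacle should act before an elongating ribosome can displace it. GFP is stable, but cotransfection means there is no large pool made beforehand, so I would expect strong repression to show within two days. Abundant reporter mRNA could outnumber the complexes, which makes me ask how many actually reach it.

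Here the two components are mismatched. U6 transcripts tend to stay in the nucleus, while the export tag keeps Cas13 mainly in the cytoplasm. A small loaded fraction could be enough for catalytic knockdown yet leave most messages unoccupied. The blot would look healthy, since it counts empty protein too, and neither mCherry nor the scrambled guide would expose the problem.

So I think the likeliest explanation is too little guide-loaded Cas13 in the cytoplasm. I am moderately confident of that, since scanning ribosomes might also dislodge bound protein, but the result would not show that binding alone cannot work.

I would hold off on morpholinos and express the same spacers from a cassette designed for cytoplasmic export, such as a U1-driven Pol II cassette, with flanking direct repeats so Cas13b can process the guide. I would compare it directly with U6, measuring guide in nuclear and cytoplasmic fractions and checking that GFP mRNA stays level. If cytoplasmic guide rises substantially and GFP still doesn't fall, morpholinos become a sensible purchase.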